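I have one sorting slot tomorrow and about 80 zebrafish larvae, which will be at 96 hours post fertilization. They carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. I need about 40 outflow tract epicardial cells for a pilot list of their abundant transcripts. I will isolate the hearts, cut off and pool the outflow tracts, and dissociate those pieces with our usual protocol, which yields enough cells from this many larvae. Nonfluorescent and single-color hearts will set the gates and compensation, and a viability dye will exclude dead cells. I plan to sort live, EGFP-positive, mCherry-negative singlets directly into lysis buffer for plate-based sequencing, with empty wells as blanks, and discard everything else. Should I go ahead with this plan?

What matters for tomorrow is whether anything besides an outflow tract epicardial cell could appear as a live, green, red-negative singlet, and whether that gate could reject the cells you want.

Free nuclei from broken cells might retain some EGFP, but they should scatter differently and take up a standard DNA-binding viability dye. Autofluorescence and spectral spillover are covered by your nonfluorescent and single-color hearts. Empty wells will reveal reagent and plate contamination, although they will not capture RNA carried in sorted droplets. That small carryover is unlikely to dominate a list of abundant transcripts.

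The red exclusion deserves more thought. Epicardial cells pulled off myocardium could carry fragments of mCherry-labeled membrane and be discarded as double positives. However, I know from zebrafish anatomy that the outflow tract at this age is mainly the bulbus arteriosus, whose wall is smooth muscle and lacks myl7 expression. Most of your targets therefore have no red neighbor to tear membrane from. Double positives would more likely come from the ventricular cut edge, so losing them suits your purpose. A few clean ventricular epicardial cells may pass, but your dissection should keep them a minority.

Could other cells be truly green? The tcf21 gene is also active in pharyngeal mesoderm, which contributes to the outflow tract, so lingering EGFP in some wall cells is a risk that the sorter cannot fully exclude. Isolating hearts removes the surrounding pharyngeal tissue, though, and inherited signal should have weakened through division and turnover by 96 hours. Any stragglers should also be recognizable from their own expression profiles in a plate of single cells, so this does not justify changing a pilot sort.

Finally, scarcity could argue for a wider gate, but your protocol already yields enough cells from this many larvae, and you need only about 40.

I am fairly confident that this will give you the pilot list you want. Go ahead as planned.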